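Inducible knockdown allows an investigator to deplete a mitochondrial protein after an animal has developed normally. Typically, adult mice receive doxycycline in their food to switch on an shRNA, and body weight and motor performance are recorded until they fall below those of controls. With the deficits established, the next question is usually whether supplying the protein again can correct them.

Restore the protein from an shRNA-resistant transgene while holding doxycycline constant. Simply stopping the drug also removes an inhibitor of mitochondrial translation, which may have harmed deficient animals selectively. Healthy controls lack that vulnerability, so even a genotype × withdrawal interaction cannot assign recovery to the protein.

Choose an AAV that reaches the affected cells and titrate it toward normal expression. A systemic dose sufficient for the brain can fatally overload the heart. Randomize impaired mice, balanced for performance, to restoring or empty vector as the primary comparison. Include a withdrawal arm, drug-treated mice without knockdown, uninduced transgenics and healthy vector recipients.

Track weight and coordination for about twelve weeks. Sample nervous tissue, heart and muscle for protein at baseline, early in recovery and at the end, adding a downstream marker and neuron counts.

Benefit under continued doxycycline supports rescue. Benefit confined to withdrawal implicates the drug, provided poor delivery, overexpression and prior neuron loss have been considered. Support for selective drug harm is limited and varies between laboratories, so verify it by dosing animals made deficient independently.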